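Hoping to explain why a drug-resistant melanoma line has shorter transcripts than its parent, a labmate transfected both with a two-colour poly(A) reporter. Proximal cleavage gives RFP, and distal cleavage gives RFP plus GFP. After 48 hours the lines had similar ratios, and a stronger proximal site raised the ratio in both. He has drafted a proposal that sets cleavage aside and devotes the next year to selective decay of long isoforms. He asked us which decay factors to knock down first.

A list of decay factors drawn up now would treat altered cleavage as excluded, when it remains a live explanation. Transiently delivered reporters can read alike in lines whose own genes choose poly(A) sites differently. His strong-site control shows that the plasmid senses site strength, which it can do while missing a difference between lines.

Before choosing targets, he should integrate an inducible version with piggyBac, together with a separate control lacking the proximal site. He needs three independent pools of each in both lines, selected for around two weeks until free plasmid has disappeared. After inducing them side by side for about 48 hours, he should compute median log2(RFP/GFP) in RFP-positive cells and subtract the respective line's control.

A higher value in the resistant pools would agree with the shorter endogenous transcripts and put site choice back into the proposal. If the pools still match, decay becomes more attractive, and he should measure isoform half-lives next. The evidence that integration restores such differences is still slim, so one negative reporter would not settle the matter.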